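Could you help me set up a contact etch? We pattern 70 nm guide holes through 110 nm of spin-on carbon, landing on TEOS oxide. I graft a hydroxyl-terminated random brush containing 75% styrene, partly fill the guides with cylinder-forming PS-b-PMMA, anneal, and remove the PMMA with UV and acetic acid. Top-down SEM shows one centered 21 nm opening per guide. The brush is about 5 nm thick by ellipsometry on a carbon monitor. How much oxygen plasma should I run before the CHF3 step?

Plan for the possibility of tens of nanometers of polymer under each opening. A plasma timed for your brush could be about ten times too short.

A styrene-rich brush can make carbon PS-wetting while leaving TEOS PMMA-wetting. Inside PS-wetting walls, that floor collects its own PMMA layer instead of anchoring the cylinder. The attached PS blocks pile up above it, so the cylinder ends on a PS plug that acetic acid cannot remove. Your SEM images would look the same either way.

1. Prepare blanket coupons of carbon and TEOS, each with and without the brush, using your actual grafting bake.

2. Coat them with lamellar PS-b-PMMA at 1.25 times its period L0, anneal, and inspect optically. With PS at the free surface, islands mean a PS-wetting substrate and holes mean a PMMA-wetting one. Hot anneals bring the free surface close to neutral, so use bare oxide as your PMMA-wetting reference.

3. Read the two brushed coupons together. If carbon prefers PS and TEOS prefers PMMA, expect a thick plug. Retuning the floor toward neutral or PS-wetting is worth trying, but that remedy rests on simulation and needs checking in cross section. If the carbon prefers PMMA, this prediction does not cover your case.

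4. After PMMA removal, use cross-sectional TEM to measure all the polymer between the opening and the oxide.

5. Clear it with directional oxygen plasma before CHF3. The time is residue thickness divided by in-hole etch rate, plus overetch. For example, 40 nm at 4 nm/s would need 10 seconds before overetch. Use your own tool's rate, and check that enough mask will survive.

6. Etch the oxide, strip the mask, and check that the holes are open and on size. A thick plug, properly cleared, need not cost you the shrink.

Remeasure whenever you change guide geometry, fill level or grafting conditions.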